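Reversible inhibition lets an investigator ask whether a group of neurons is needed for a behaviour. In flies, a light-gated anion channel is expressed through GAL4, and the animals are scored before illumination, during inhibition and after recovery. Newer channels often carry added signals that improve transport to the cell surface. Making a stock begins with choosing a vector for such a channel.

Better surface delivery lowers the expression a silencer needs, and excess can impair behaviour before illumination. The strongest vector may therefore ruin the starting measurement. Begin with 5×UAS instead of 20×UAS. Before applying activating light, compare dark-reared, retinal-fed animals with parental and no-retinal controls, since even an impaired line can show inhibition. If they differ, rule out light leaks and reduce expression. Increase it only when the baseline is normal and silencing falls short. This advice rests on Aion in one larval circuit, so verify it in your own cells.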